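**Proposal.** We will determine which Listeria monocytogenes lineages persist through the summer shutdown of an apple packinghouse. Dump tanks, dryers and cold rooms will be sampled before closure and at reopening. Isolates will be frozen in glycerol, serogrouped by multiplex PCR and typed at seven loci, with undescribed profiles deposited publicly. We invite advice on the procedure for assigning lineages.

**Review.** The authors anticipate undescribed genotypes, which lie outside the collections on which quick classification rules were established. In new material, a diagnostic trait may prove to be shared, merging distinct groups under one name. Cytometrists encounter this with CD115, a macrophage marker that also labels apparent dendritic cells in the mouse abdomen.

The corresponding risk is to equate serogroup IIb with lineage I, thereby crediting that lineage with persistence belonging to another. Lineage III can be a substantial part of packinghouse populations, and some of its members possess ORF2819 and type as IIb.

I recommend specifying phylogenetic assignment for every novel type that lacks a six-allele match within an established clonal complex. Use neighbor joining with references spanning all four lineages, on core-genome allele differences or, failing that, the seven aligned and concatenated loci. Clear clustering should overrule the serogroup. Novel IIb isolates awaiting placement should be listed as "lineage unconfirmed (I or III possible)."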